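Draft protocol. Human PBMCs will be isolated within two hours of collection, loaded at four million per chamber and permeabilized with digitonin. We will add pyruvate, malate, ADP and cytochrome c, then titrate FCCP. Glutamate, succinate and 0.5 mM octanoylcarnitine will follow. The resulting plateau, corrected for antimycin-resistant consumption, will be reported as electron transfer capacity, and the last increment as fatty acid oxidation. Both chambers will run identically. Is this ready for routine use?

Comments. The draft equates the fullest mixture with the fastest rate. Whenever components accumulate, a single one that interferes will depress everything measured afterwards, and duplicates will agree because both contain it.

In PBMCs uncoupled on NADH-linked substrates plus succinate, 0.5 mM octanoylcarnitine can be such a component. Why it lowers flux, and by how much, is not established. Your capacity is liable to read low, and your fatty acid increment could be negative in perfectly normal cells. Even a flat step would not measure fatty acid oxidation capacity so late in the run. Please give the chambers different jobs before starting.

1. Omit octanoylcarnitine from chamber A. Titrate FCCP again after glutamate and succinate, since its optimum can shift, and report that corrected plateau as capacity.
2. Keep chamber B coupled. Add ADP and 0.1 mM malate, record the flux, and then add octanoylcarnitine followed by cytochrome c.
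3. Report fatty acid oxidation as B's flux after cytochrome c minus its low-malate flux.
4. If a donor yields cells for only one chamber and capacity is the priority, follow A, reading the plateau before any octanoylcarnitine enters.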